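When a rule demands something that only most true cases have, the exceptions disappear together.

Cell engineers meet this when they keep only clones with extra protein. Cells expressing an introduced copy of the self-repressing clock protein CRY1 can have a lower total, possibly owing to feedback, even though its targets are more firmly shut down.

Database users meet it when they prune animal branches from the Gene Ontology, a tree of function labels. Plant root genes carry labels filed beneath animal-centred headings, and those valid labels go too. In both cases, inspecting the survivors cannot reveal the loss.

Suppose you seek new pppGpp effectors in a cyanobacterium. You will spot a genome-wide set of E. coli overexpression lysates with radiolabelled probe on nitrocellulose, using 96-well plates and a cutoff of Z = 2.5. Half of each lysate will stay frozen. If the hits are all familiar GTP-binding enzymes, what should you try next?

Match the parts:

| Case | Requirement | What can be lost |
|---|---|---|
| CRY1 | More protein | Active clones |
| Ontology | No animal-only ancestor | Valid plant labels |
| Lysates | High Z in plain buffer | Selective binders |

The match is one of logic only. In lysates, the probable cause is that GTP-binding proteins capture probe and broaden the distribution against which each well is judged. You could wrongly infer that no new effectors exist.

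Return to the rejects, using unlabelled GTP as a search tool. It should quiet proteins that bind both nucleotides while sparing selective ones, though new hits are not guaranteed. Thaw the whole library and screen it with 100 µM GTP. Recalculate each plate's mean and standard deviation for that condition, and pool wells above 2.5 with your original hits. Treat those that appear or persist as candidate selective binders, inspect their raw fractions bound, and verify them after purification.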